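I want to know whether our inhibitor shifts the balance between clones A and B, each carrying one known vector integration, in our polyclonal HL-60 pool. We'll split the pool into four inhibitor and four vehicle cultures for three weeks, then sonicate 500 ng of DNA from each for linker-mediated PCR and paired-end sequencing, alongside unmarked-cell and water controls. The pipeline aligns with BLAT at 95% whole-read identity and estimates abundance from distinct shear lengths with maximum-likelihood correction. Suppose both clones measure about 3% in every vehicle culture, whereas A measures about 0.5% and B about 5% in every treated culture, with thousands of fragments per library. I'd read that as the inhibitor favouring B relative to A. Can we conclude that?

Let's start with whether the counts can carry it. Five hundred nanograms is roughly 80,000 genomes, and if a library yields 3,000 fragments, each clone contributes about 90 in vehicle, against 15 for A and 150 for B after treatment. Fifteen is noisy, perhaps by a quarter, but B over A has moved tenfold, and in all four cultures. Neither sampling nor random drift should repeat itself like that.

Could the two junctions be recovered unequally? Certainly, since one might sit near a repeat, ligate poorly or lose reads at the 95% identity cutoff. But those are the same junctions in both arms, so a fixed handicap cancels when we compare the treated ratio with the vehicle ratio. The clones may not truly be equal in vehicle, yet the shift stands.

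What does change with abundance is the chance that two cells give the same shear length. That undercounts the commoner clone, so it would shrink B's lead, and the likelihood correction addresses it anyway. Contamination should show in your controls, and an even background would also flatten the difference.

Then I wonder whether treatment changes junctions per cell. Cell-cycle arrest could alter the relative dosage of early- and late-replicating loci, but by about twofold at most. DNA from dying cells would tend to keep the losing clone visible. Neither gives us tenfold.

Finally, these are shares of a pool, so other clones could push both percentages around. That denominator drops out of B over A, although it does mean we can't say whether B grew faster or simply suffered less.

So yes, with that result and clean controls, you can conclude that the inhibitor favours B relative to A in this pool over three weeks. I'd run it as planned.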